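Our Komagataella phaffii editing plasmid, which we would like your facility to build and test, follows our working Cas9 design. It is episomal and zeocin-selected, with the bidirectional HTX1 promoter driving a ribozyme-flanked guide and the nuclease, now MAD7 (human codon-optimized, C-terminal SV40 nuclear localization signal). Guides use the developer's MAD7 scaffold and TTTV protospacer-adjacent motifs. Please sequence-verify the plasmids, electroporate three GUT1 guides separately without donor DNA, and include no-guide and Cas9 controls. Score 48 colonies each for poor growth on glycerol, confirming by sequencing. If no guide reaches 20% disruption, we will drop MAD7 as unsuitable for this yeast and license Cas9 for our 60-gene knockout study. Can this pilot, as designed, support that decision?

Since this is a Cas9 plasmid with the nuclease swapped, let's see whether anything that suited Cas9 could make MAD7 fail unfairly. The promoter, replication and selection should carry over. The SV40 signal is different, because it becomes part of the new protein. Will it still do its job on the end of MAD7? Its exposure could change, and so could the amount of protein available to import, since "human-optimized" describes many possible genes. If that combination is weak, you'd see three failed guides and a healthy Cas9 control, exactly the picture you plan to read as MAD7 being unsuitable.

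I couldn't tell from the design alone that it will be weak, or which tag would do better. It took experiments in this yeast to find that SV40 usually leaves human-codon MAD7 barely editing, while the signal from K. phaffii Set7 can lift it to a useful level, sometimes well over half the colonies. Even then, some human-codon versions do far worse than others. Why this happens isn't established, and the track record is short, so you'll want to see it in your own vector.

As it stands, then, the pilot can't carry that decision. I'd keep your plasmid as one arm, swap SV40 for Set7 in a second, and put Set7 on another coding sequence in a third. Give them all the same GUT1 guides, and judge MAD7 by whichever performs best.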